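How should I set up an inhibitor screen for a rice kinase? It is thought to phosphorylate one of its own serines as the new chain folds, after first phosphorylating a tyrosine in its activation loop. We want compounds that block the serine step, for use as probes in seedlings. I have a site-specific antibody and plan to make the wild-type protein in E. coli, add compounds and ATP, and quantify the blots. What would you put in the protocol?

Most people would try purified wild type, then strip it with phosphatase if the starting signal was high. That fails for Ser97 of DYRK1A, which is phosphorylated during folding. Even cold-expressed wild type, which starts low, gains essentially no Ser97 phosphate with ATP, although its band shifts. Cold-expressed Y319E or Y319D does gain it, probably because the acidic residue mimics a phosphotyrosine needed first. For your rice kinase, this is a reason to check the preparation before screening.

1. Make wild type and variants with glutamate or aspartate at the prerequisite tyrosine. Choose the position carefully, since acidic substitutions at DYRK1A's nearby Tyr321 cause aggregation. Add N-terminal GST and C-terminal Twin-Strep tags.
2. Taking the DYRK1A conditions as a starting point, express from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C.
3. Purify on Strep-Tactin and then glutathione resin, leaving the protein on the beads.
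4. Suspend 0.5 pmol in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. Compare the preparations with and without ATP. You need one that is soluble, starts low in phosphate at your serine and gains it with ATP. This check matters most. If phosphatase-treated wild type readily regains the phosphate, simply use that.
6. At 37 °C, incubate with compound in 1% DMSO for 30 minutes, with 0.1 mg/ml BSA for another 30, and with 100 µM ATP for two hours. Include vehicle and no-ATP controls.
7. Elute in SDS-urea buffer and blot for your phosphoserine, phosphotyrosine and total kinase.
8. Calculate (compound − no ATP)/(vehicle − no ATP) and fit a four-parameter logistic curve.

Treat mutant potencies as provisional, and take into seedlings the hits that also inhibit wild type when added before cell-free translation.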